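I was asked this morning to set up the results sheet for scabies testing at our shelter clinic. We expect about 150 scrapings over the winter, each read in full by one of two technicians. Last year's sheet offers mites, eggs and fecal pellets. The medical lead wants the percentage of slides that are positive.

Where would a lone leg go on that sheet? Probably nowhere, yet blades sever mites and larvae leave broken shells behind. We could read every field and still lose perhaps a third of our positives, although that figure is uncertain.

I'll add a mite fragment box for loose legs, mouthparts and body sections, and an eggshell fragment box for opened shells, halves, slivers and scraps. Both technicians will study example photographs and cross-check ambiguous bits. I'll report the percentage positive by all five boxes and by the old three, which will reveal our own shortfall.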